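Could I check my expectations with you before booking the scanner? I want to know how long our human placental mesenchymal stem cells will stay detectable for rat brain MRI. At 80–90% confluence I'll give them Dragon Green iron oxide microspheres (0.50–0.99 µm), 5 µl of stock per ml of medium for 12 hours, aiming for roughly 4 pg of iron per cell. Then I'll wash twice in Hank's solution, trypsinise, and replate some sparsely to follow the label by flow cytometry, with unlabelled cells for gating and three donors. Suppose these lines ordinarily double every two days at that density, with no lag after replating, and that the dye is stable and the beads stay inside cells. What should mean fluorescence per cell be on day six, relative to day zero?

If the dye is stable and the beads stay inside, total fluorescence is conserved and gets shared among more cells. Six days gives three doublings, so my starting figure is one eighth.

I first wonder whether the label slows division, since your doubling time describes ordinary cells. Free iron can cause oxidative stress, but this iron oxide is held in polymer, and 4 pg per cell is a modest load that mesenchymal cells generally tolerate. To leave a quarter of the signal, the doubling time would have to stretch to three days, which seems unlikely at this dose.

Then I think about the washes. Two rinses in Hank's won't remove every bead stuck to cells or plastic. Surface beads could inflate day zero, and loose ones could be taken up after replating. But twelve hours allows ample internalisation, and trypsinisation, resuspension and medium changes remove more of the remainder. I'd expect a small error, provided day zero is measured after trypsinisation with free beads gated out by scatter.

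Finally, the label comes in discrete particles. At a rough few tenths of a picogram of iron each, cells start with perhaps ten to a few dozen, so after three divisions some will have none. Uneven inheritance broadens the distribution without changing its arithmetic mean. I'd therefore average over all live single cells, because using only the positive gate would overstate retention.

I'd expect day-six mean fluorescence to be about 12.5% of day zero, after subtracting the unlabelled cells' autofluorescence. That corresponds to roughly 0.5 pg of iron per cell. I wouldn't use it as the deadline for scanning, since cells usually divide much less in the brain, and MRI detection also depends on how many sit in each voxel.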